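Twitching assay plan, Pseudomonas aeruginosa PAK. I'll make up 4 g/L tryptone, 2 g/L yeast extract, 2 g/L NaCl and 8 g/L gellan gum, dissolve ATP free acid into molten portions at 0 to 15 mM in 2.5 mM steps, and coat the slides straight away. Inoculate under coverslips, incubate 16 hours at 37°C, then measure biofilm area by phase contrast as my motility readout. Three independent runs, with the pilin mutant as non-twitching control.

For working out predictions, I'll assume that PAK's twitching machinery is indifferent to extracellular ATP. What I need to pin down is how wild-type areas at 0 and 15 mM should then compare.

If twitching ignores ATP, the obvious prediction is equal areas. However, area also depends on growth, and ATP is going in as the free acid. At 15 mM it releases roughly 30 mM of protons into medium buffered only by dilute tryptone and yeast extract. That should pull the pH to roughly 3 to 4, where PAK barely grows, and may also alter the gel. The pilin mutant cannot separate these effects from a motility defect.

Neutralise the ATP stock, check each medium's final pH, match the added sodium and measure growth in parallel. As written, expect a much smaller wild-type area at 15 mM, probably with almost no expansion, because of acidity.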